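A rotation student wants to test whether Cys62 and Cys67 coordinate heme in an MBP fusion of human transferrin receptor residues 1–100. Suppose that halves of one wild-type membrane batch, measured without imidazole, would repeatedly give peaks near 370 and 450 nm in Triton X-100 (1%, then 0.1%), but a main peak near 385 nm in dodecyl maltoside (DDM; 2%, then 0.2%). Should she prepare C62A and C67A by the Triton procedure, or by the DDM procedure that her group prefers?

Question 1. Which procedure can reveal what the mutations do?

The Triton procedure can. The paired peaks signal two thiolate ligands, so the wild type has a feature that removing either cysteine should abolish. In the DDM preparation, most of the wild-type heme has probably lost one cysteine ligand already. Working only there, she could overlook the two-thiolate site.

Question 2. May she simply put Triton into the group's protocol at 2% and 0.2%?

No. The procedures differ in both detergent and concentration, so the split band can be credited only to the whole recipe. To separate those factors, she could repeat the comparison with an added portion in 1% DDM followed by 0.1%. A difference at both DDM levels would point to detergent type, and one only at the higher level to concentration.

Question 3. What should she expect, and what should she do?

She should expect both mutants to peak near 385 nm in Triton, supporting both cysteines as ligands in the purified fusion without settling the native state. She should purify all three proteins in parallel in fresh Triton at 1% and then 0.1%, scan them imidazole-free against matching buffer, and report the wild-type DDM spectrum alongside them.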